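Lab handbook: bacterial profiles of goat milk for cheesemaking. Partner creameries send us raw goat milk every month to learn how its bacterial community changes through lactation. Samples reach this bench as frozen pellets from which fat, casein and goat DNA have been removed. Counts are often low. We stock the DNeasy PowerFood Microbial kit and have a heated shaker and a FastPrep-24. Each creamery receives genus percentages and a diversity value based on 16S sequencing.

Digest every pellet before beating it. In cow milk, even hard beating alone gives smaller Staphylococcus and Streptococcus shares and lower diversity, while amplicon yield looks normal. Findings differ among labs, and goat milk needs its own validation under step 8.

1. Resuspend in 450 µL Solution MBL with 100 U mutanolysin and lysozyme at a final 25 µg/mL. The published lysozyme dose is ambiguous, so record this interpretation and keep it fixed.
2. Shake at 350 rpm for 30 minutes at 37 °C. This probably weakens walls that would survive the beads.
3. Add 10 µL proteinase K at 12.5 mg/mL to digest proteins. Shake at 350 rpm for 30 minutes at 55 °C. Extending either digestion to an hour adds little.
4. Heat at 70 °C for 10 minutes and transfer to a PowerBead tube.
5. Beat at the validated setting. To establish it, compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s, icing the latter for one minute halfway. Keep other steps fixed and use a whole-cell mock containing staphylococci, streptococci, Gram-negatives and Corynebacterium. Choose the closest match to its known composition, because gentle beating can miss Corynebacterium and harder beating is not necessarily more accurate.
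6. Finish the column purification, which helps yield at low counts. Apply 35 µL PCR-grade water, wait one minute at room temperature and spin at 13,000 × g for one minute.
7. Use the fewest first-stage PCR cycles that reliably amplify the weakest samples, since extra cycles depress diversity.
8. Extract replicate portions with and without digestion, and do likewise before dropping any lysis step. Compare genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Omit a step only if differences stay within replicate variation.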